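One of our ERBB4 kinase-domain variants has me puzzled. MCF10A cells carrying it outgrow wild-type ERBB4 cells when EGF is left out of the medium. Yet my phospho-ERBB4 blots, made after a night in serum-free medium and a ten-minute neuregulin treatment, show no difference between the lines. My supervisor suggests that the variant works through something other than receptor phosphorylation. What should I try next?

Blot the cells under the conditions in which they outgrow wild type. A brief pulse after overnight starvation can conceal an activating variant, so you have not yet excluded increased phosphorylation.

Sparsely plate early-passage, expression-checked cells carrying your variant, wild type, vector or S303F as a positive control. A day later, wash out EGF while keeping 10% serum and all other supplements. Grow each line for eight days with and without continuous neuregulin-1β at 50 ng/mL, feeding identically and running growth plates alongside.

Then probe for phospho-ERBB4, total ERBB4 and a loading control. Within each medium, calculate (variant phospho/total)/(wild-type phospho/total), and record total receptor separately. A value reproducibly above one, together with your growth result, supports activation.

If S303F fails to stand out, a negative is uninformative. Eight days has only been tried with a few variants, so check the timing with a time course of the controls. If S303F works and your variant still matches wild type, try IL3-deprived Ba/F3 cells before pursuing another mechanism.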